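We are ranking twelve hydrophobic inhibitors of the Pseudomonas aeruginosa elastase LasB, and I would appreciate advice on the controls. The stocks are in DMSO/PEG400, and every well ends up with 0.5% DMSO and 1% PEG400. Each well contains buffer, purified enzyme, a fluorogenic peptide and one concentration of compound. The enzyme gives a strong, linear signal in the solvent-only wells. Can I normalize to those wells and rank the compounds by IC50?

Your wells contain purified enzyme, with no living bacteria or host tissue. DMSO and PEG400 can hide an anti-infective's benefit when they slow bacterial growth or damp inflammation, leaving little disease to treat. Neither can happen here, and your strong solvent-only signal leaves plenty of activity to inhibit. Keep your stocks and normalize as you proposed.

Prepare about ten threefold dilutions of each compound, holding the final solvent levels constant. Include solvent-only wells and enzyme-free blanks on every plate, and take initial rates from the linear part of each trace. Calculate percent activity as 100 × (compound rate − blank rate) ÷ (solvent-only rate − blank rate).

Fit a four-parameter logistic curve against log concentration to obtain each IC50. Keep enzyme concentration, substrate concentration and preincubation time the same throughout, and make the usual checks for precipitation and fluorescence interference at the highest concentrations. Repeat on separate days, then rank the compounds by geometric mean IC50, treating differences within the day-to-day scatter as ties.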